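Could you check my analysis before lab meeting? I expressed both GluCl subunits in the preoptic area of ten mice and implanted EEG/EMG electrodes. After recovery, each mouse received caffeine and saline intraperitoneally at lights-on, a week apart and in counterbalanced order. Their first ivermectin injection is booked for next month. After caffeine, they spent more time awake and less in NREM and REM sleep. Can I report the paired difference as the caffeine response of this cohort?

Yes. Extra waking in GluCl mice becomes ambiguous once they receive ivermectin, because 10 mg/kg intraperitoneally can itself reduce NREM and REM sleep, imitating the silencing of sleep-promoting cells. Your mice have received none.

Subtract saline from caffeine for each animal and state over matching hours, then report the mean differences with confidence intervals and paired tests.

For next month, expect a narrow dose window: 5 mg/kg may work without disturbing sleep itself, while 2.5 mg/kg may do nothing. Evidence is limited, so check your dose in β-only mice, which lack functional channels.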